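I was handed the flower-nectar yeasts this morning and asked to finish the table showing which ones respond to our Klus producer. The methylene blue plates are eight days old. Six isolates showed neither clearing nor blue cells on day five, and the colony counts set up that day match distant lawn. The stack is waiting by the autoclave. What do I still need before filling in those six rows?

These readings arise when cells stop growing, die and stain, or fail to form colonies. A cell that merely changes shape does none of those things. My three negatives could therefore hide a late, white, raised halo enriched in elongated cells.

So I should rescue that stack and score rings separately. Nobody has pinned down the timing, and I have no known halo-forming pair, so I'll try readings every two days for two weeks.

I also need the microscope, ring or no ring. I'll suspend nearby and distant lawn in buffered saline, fix a shape criterion, and count elongated cells per normal cell in a chamber. I'll repeat the viability counts on those late samples.

Old plates may run short of nitrogen, which can itself cause elongation. That means fresh plates, about ten independent replicates, with a cured derivative alongside the producer. I must confirm that it has lost both satellite RNA and killing. A halo counts as toxin-dependent only if that control lacks it.

For today, all six rows get "no killing detected; morphology not assessed."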